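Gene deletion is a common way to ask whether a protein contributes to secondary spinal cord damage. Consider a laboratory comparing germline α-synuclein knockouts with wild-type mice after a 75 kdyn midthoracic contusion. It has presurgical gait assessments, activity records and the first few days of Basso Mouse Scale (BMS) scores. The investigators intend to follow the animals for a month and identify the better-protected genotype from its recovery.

Untreated scores can rank these genotypes wrongly. Injury probably increases dependence on dopamine, so knockouts may walk worse despite normal activity and greater axon sparing. To test for this, rate both genotypes blind on days 7 and 14, before and 15 minutes after intraperitoneal SKF-81297, a D1/D5 agonist, at 1 mg/kg. Compare the within-mouse gains. Short-lived improvement unique to knockouts, without general stimulation, suggests preserved circuits receiving insufficient drive. Because the evidence is preliminary, verify the response against vehicle. Plot recovery from undrugged scores, and establish protection through axon and neuron counts.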